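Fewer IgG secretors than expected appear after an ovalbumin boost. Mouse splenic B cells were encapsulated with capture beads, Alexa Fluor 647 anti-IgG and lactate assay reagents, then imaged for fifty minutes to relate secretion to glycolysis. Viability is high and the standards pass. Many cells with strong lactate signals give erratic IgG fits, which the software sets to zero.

The likely cause is dye destruction by cells and kit together. Standards lack cells, and bead-to-droplet ratios can disguise the loss. Plot whole-droplet intensity and look for separate flat and falling traces.

1. Rerun your most activated cells with and without kit, imaging at ten-minute intervals.
2. Compute percentage loss as 100 × (starting intensity − subsequent minimum) / starting intensity. Set the threshold at the occupied, kit-free median plus three standard deviations.
3. Exclude tracking and stitching faults. Check nearby empty droplets for photobleaching, and lactate-spiked, cell-free mix for fading caused by the reaction.
4. For diagnosis only, pretreat cells for 30 minutes with about 10 mM N-acetylcysteine and include it in the complete mix. Oxidative fading should fall to baseline.
5. Replace zeros with "unmeasurable" for droplets over the threshold, and state their proportion per condition.

Simply deleting them skews the sample toward lower lactate and possibly higher IgG. Check the remaining cells' secretor frequency and rates against the kit-free run, which should supply population IgG whenever fading is frequent. Retest any alternative dye with live cells.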